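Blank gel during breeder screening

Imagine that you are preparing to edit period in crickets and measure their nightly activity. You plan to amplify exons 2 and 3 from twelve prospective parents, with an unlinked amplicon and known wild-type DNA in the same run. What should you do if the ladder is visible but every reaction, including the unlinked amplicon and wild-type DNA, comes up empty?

Treat this as an ordinary technical failure. Missing period bands suggest a deletion when exons 2 and 3 fail in a particular animal while the controls amplify. A natural null allele produces that pattern in homozygotes from one white-eyed Gryllus bimaculatus colony.

Here the known wild-type DNA is blank as well, although it contains those exons. So is the unlinked amplicon, which a period deletion would leave untouched. A deletion cannot explain this gel, and the run says nothing about any cricket's genotype. It gives no reason to separate animals or begin mapping the gene.

Look first at what all the tubes shared. Check that polymerase, nucleotides, buffer, primers and template were added, and that the correct cycling program ran. Make a fresh master mix and try it on wild-type DNA that has amplified before. If that works but the candidates' unlinked amplicon still fails, extract their DNA again.

Leave the genotype column empty for this run, and repeat the screen with working controls.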